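A food analyst would reasonably expect refrigerated eggs to retain their drug residues. Metronidazole, however, can fall by more than half in a month, for unknown reasons. Freshly spiked controls still pass, because they test only the analysis that follows storage.

Protein biochemists face a similar gap. A deletion construct can decay during a long binding assay despite protease inhibitors, possibly through the proteasome, and so appear to bind weakly. Whatever their mechanisms, both samples change under conditions meant to preserve them.

Worked case

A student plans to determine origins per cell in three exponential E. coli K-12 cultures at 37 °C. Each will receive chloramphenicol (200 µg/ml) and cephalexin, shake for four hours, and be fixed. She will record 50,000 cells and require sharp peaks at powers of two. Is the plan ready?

Her preserving step also precedes a long delay, during which anything unchecked will alter the sample. Here the change would be a gain, as cells that initiate after treatment move from four chromosomes to eight. Like the analyst's controls, her peaks would pass, since those rounds finish too. She cannot freeze the samples early, because replication must run out.

She should change the drug first. Chloramphenicol stops translation promptly but can be slower than rifampicin to stop initiation, probably because transcription persists, giving counts roughly a quarter higher. She should add rifampicin (300 µg/ml) and cephalexin (36 µg/ml) together, keeping the four hours. As published experience is uneven, she should also compare both treatments on one split culture, taking the chloramphenicol mean as an upper bound.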